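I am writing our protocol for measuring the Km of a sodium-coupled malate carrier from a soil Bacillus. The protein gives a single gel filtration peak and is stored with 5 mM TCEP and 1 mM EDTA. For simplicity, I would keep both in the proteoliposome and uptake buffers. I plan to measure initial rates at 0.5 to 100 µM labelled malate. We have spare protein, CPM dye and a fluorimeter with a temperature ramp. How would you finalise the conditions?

Take the 5 mM TCEP out first, because it could reduce uptake to background. Its three carboxylates sit on flexible arms, and a dicarboxylate site may accept two while the remainder points into solvent. Even partial competition would inflate your apparent Km by a factor of 1 + I/Ki, where I is the additive concentration and Ki its inhibition constant.

1. List everything with at least two acidic groups, including whatever arrives with the protein stock. EDTA qualifies, although it is a lesser suspect and need not bind.

2. Leave out reductant if the carrier tolerates that. Otherwise, begin with β-mercaptoethanol or no more than 0.5 mM TCEP.

3. Titrate each suspect at your lowest malate concentration, where competition is strongest. Include additive-free samples and empty liposomes, with equal final pH, sodium and potassium. Accept only a level that leaves the initial rate unchanged.

4. Compare TCEP with equimolar β-mercaptoethanol. Inhibition by TCEP alone argues against a redox effect, especially if it persists in an active cysteine-free variant.

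5. Melt the protein with about 10 mM neutralised TCEP, using malate as the positive control. Include around 50 mM sodium, since very little sodium or high salt can hide shifts. Stabilisation suggests binding but gives no affinity, as even substrates may need 100 times Km.

6. Include protein-free blanks, because TCEP raises CPM fluorescence. If the transition is obscured, try 8 µg protein per 50 µl.

7. Repeat the melt with a folded binding-site mutant. A much smaller shift points to the malate site.

This advice derives from a single transporter, and the binding mode is unknown, so let your own titration set the limit. TCEP hydrochloride also acidifies buffers. Call any inhibition competitive only after confirming the pH and showing that extra malate restores uptake. Then collect your Km series in the validated buffer.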